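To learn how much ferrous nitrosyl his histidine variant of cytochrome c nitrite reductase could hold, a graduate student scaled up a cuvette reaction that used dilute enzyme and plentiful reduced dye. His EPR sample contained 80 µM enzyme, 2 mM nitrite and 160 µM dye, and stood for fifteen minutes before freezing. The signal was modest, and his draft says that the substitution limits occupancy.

That conclusion is premature, because this preparation may show only a third to a half of the attainable signal. Plentiful dye replaced lost nitrosyl in the cuvette, whereas two equivalents soon run out.

He should allow half an hour for reduction, add about 30 equivalents of diethylamine NONOate (2.4 mM), and leave the sample sealed another hour before freezing anaerobically. The released NO refills vacated hemes. Waiting matters too, since sluggish departure of the proximal ligand apparently paces reduction in variants. His protein's timing may differ, so he should check when its heme absorbance levels off.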